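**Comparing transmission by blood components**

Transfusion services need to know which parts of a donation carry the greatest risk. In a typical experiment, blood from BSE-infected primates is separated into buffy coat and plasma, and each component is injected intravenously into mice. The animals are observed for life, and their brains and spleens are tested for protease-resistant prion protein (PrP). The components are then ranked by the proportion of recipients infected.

A fair ranking requires equally good detection in both groups. Brain and spleen testing can miss something like half of neurologically affected mice, and the missed forms are relatively commoner after plasma. Plasma can therefore look safer than it is. Some recipients, even outwardly healthy old ones, have deposits revealed only by spinal cord immunohistochemistry. Others have transmissible disease without detectable abnormal PrP.

Record limb and tail weakness, and remove the whole cord from every animal. Fix cervical, thoracic and lumbar segments and immunostain them with brain and spleen, regardless of blot results. Grade vacuolation blind, setting thresholds from age-matched recipients of uninfected blood.

Abnormal PrP at any site establishes infection. Unexplained signs or excess lesions alone define a suspected case, which needs other causes excluded and sometimes bioassay. A negative verdict requires cord histology.

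Compare components using blot-positive, all infected, and infected plus suspected proportions. The supporting evidence is limited, and frequencies may vary with donor species, so check that the ranking survives all three definitions.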